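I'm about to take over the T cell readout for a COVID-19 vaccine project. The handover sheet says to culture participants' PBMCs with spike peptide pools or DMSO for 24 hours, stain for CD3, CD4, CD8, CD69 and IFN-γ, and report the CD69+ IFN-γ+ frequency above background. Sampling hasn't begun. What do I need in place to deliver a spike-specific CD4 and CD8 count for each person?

I need IFN-γ to mean that a cell recognised spike. After 24 hours I can't assume that, since MAIT, γδ T, NK and other bystander cells will make up the majority of producers, through a response that needs IFN-γ receptor signalling.

Would the sheet's safeguards catch them? Background subtraction won't, because their activation depends on peptide being in the well. CD69 won't, because activated MAIT cells carry it too. CD3 deals with NK cells but lets bystander T cells through, and those can raise my counts.

So the main thing I need is a different timetable. With an eight-hour stimulation, only conventional T cells make IFN-γ and the existing gates will do. If I were tied to 24 hours, I could drop TCRγδ+ cells and Vα7.2+ CD161-high cells from the CD3 gate before splitting CD4 from CD8, in peptide and control wells alike.

Nothing ties me to it yet. I'll rewrite the sheet with peptides at hour zero, brefeldin A (5 μg/ml) and monensin (2 μM) at hour four, and harvest at hour eight.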